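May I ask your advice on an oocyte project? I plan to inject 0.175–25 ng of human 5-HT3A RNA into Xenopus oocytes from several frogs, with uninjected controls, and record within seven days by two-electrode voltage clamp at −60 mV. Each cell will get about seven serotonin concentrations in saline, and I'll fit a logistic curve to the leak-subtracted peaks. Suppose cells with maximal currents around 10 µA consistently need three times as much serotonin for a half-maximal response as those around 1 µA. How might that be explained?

With currents this large, the first thing to consider is series resistance. A typical bath resistance of roughly 0.1–1 kΩ would cost 1–10 mV at 10 µA, out of about 60 mV of driving force. That compresses the largest responses most, so the curve reaches half its apparent maximum at a slightly lower serotonin concentration. The error is therefore around 10% or less in EC50, and in the opposite direction to your threefold increase. Amplifier saturation would also clip the top and lower the EC50.

Simply adding identical, independent channels would scale the current without moving the curve. Nor would receptor reserve explain it, since you measure current through the receptor itself, and reserve would increase apparent potency.

The reasonable reading is that serotonin potency really falls as expression rises. Receptors might interact when crowded, or a limited oocyte factor, such as an associated protein or modifying enzyme, might reach a smaller fraction of them. These curves cannot distinguish those mechanisms, so report an expression-dependent EC50 and match maximal currents in later comparisons.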